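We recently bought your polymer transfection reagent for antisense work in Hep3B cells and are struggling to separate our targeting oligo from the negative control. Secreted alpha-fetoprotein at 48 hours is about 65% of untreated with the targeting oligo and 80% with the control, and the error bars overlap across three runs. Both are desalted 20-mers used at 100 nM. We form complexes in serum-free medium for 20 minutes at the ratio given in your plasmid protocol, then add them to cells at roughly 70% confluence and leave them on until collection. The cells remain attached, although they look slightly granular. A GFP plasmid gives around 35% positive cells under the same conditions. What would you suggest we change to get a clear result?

I would first reduce the amount of reagent and shorten the exposure. The granularity and 20% drop with the control suggest mild toxicity, and a plasmid ratio often doesn't suit short oligos. Try 25, 50 and 100 nM oligo, each at half, three quarters and the full current reagent ratio, with matched control oligo and reagent-only wells. Remove the complexes after 4 to 6 hours.

Your readout may also hide knockdown, because AFP secreted before the oligo acts stays in the medium. Change the medium again at 24 hours and collect at 48, treating untreated wells identically, and normalize to viable cell number. Measure AFP mRNA by RT-qPCR at 24 hours too. If it falls clearly while protein doesn't, collect from 48 to 72 hours instead.

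Check the oligo chemistry before starting. Unmodified DNA is rapidly degraded, so if that is what you have, switch to phosphorothioate gapmers with a matched control. Desalting is usually adequate.

If the mRNA barely moves, run a validated gapmer against a target such as MALAT1, since GFP plasmid expression says little about oligo delivery. If that works, test three to five other AFP target sites. If it fails at every tolerated dose, try a lipid reagent designed for oligos, or reagent-free gapmer uptake at 1 to 5 µM for three days or more.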